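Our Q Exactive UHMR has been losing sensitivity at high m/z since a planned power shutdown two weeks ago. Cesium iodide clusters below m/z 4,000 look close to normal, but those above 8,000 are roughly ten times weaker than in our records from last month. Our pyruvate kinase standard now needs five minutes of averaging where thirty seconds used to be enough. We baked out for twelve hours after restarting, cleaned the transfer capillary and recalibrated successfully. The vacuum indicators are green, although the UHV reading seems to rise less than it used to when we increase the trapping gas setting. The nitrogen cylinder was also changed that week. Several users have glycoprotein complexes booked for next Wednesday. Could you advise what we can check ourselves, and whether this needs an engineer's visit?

The likeliest cause is too little trapping gas reaching the HCD cell, since heavy ions need more collisional cooling. You may not need an engineer.

1. Confirm the new cylinder is high-purity nitrogen, its valves are open and delivery pressure meets the manual's specification.
2. Leak-check the disturbed fittings and purge the line.
3. Step through the trapping gas settings, comparing UHV readings with last month's. If higher settings restore pyruvate kinase, gas shortage is very likely.
4. If pressures match, check that the restart hasn't reset high m/z transfer, detector or in-source trapping settings.

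If the pressure response stays flat with a good supply, request an engineer for the gas control valve. Normal pressure with poor signal suggests ion optics or RF trouble. Reserve a provisional visit before Wednesday now, and skip further bakeouts.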